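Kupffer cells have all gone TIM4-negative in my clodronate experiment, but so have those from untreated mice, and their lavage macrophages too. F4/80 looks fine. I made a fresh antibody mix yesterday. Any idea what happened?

The new mix is almost certainly the problem, most likely because the TIM4 antibody was left out or the wrong vial went in. Untreated Kupffer cells and large peritoneal macrophages should be strongly positive, and the negative lavage rules out liver digestion as the explanation.

Stain untreated lavage cells with yesterday's mix, the mix plus TIM4, and TIM4 with F4/80 alone. Put the TIM4 antibody on compatible capture beads too.

- If adding TIM4 rescues the mix, it was omitted or overdiluted, so remake it at your usual titration.
- If only the two-colour stain works, look for a fluorochrome clash, a compensation error or a competing TIM4 antibody in the mix.
- If cells and beads are both negative, check the conjugate, detector and laser, then try another vial.
- If beads are bright but cells stay negative, check the vial's identity and replace it, since beads don't test antigen binding.

Before staining, view yesterday's files uncompensated, as a wrong matrix could be fixed without repeating anything. Leftover cells may also be worth restaining, with an untreated sample alongside.

Once controls stain properly, the clodronate group may still be largely TIM4-negative. That would be expected, because monocyte-derived replacements take weeks to months to acquire it.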